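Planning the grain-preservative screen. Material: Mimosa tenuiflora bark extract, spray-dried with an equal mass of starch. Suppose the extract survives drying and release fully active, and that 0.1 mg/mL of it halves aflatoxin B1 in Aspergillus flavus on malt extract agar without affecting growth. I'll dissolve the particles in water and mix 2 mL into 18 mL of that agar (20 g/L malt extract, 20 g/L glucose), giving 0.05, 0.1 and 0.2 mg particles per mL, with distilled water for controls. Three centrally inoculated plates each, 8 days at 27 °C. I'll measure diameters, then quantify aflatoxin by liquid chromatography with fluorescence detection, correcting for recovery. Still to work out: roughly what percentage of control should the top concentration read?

I'll start with how much extract actually reaches the fungus. The particles are half starch, so 0.2 mg/mL of particles supplies 0.1 mg/mL of extract, exactly the concentration that halves aflatoxin B1. Since 2 mL goes into a final 20 mL, I need a 2 mg/mL stock for that dose. The water controls dilute the agar equally, so the nutrients match.

What my controls lack is the starch, and that gives me pause. Aspergillus flavus secretes amylases, and the released sugars could support aflatoxin production and mask some inhibition. But the top dose adds only 0.1 g/L of starch to a medium that, after dilution, holds 18 g/L of glucose and 18 g/L of largely carbohydrate malt extract. That is roughly 0.3% more carbohydrate. To cancel the inhibition, it would have to double toxin output, and even shifting my reading from 50% to 60% would take a 20% boost. With glucose and maltose already abundant, I can't see so little starch doing either.

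I also wonder whether a lower toxin reading could simply reflect a smaller colony. However, this dose is taken not to affect growth, and my diameters will show any substantial departure from that.

So I expect the top concentration to read about 50% of the control's recovery-corrected aflatoxin B1, with essentially unchanged colony diameters. The two lower doses supply 0.025 and 0.05 mg/mL of extract and should probably fall between that and the control.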